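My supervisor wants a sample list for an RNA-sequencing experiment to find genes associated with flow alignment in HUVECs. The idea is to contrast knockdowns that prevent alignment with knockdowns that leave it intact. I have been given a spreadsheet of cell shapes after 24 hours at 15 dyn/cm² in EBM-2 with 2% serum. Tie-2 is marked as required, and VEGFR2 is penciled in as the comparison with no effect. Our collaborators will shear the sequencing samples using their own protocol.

The whole contrast depends on those labels holding in our collaborators' flow medium. VEGFR2 knockdown spares alignment and elongation in low-serum EBM-2, but impairs both in M199, with or without supplements. If they use M199, my supposedly neutral comparison could fail to align, and I would discard the very genes we want. Checking phosphorylation would not help, because shear triggers it in EBM-2 too. I will ask for their recipe and run a pilot before assigning samples.

First, I will seed control, VEGFR2-depleted and Tie-2-depleted cells at 100,000 cells/cm² on fibronectin and culture them for 48 hours in EGM-2. With four hours to go, half the channels will receive M199 and half EBM-2, each containing 2% serum and antibiotics. Donors will be matched, and everything will run for 24 hours at 15 dyn/cm². Tie-2 depletion should block reshaping in both, giving me a positive control, though a few of those cells may lift in lean M199.

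Should our collaborators prefer rich medium, I would also expect VEGFR2 dependence at 12 dyn/cm² in M199 containing 20% fetal bovine serum, 50 µg/mL endothelial cell growth supplement, 100 µg/mL heparin and 1% penicillin/streptomycin.

Next, I will stain VE-cadherin and fit ellipses to more than 500 cells per channel, sampling at least five fields. I will record each channel's major-to-minor axis ratio and its separate parallel and perpendicular fractions, then test whether medium changes the knockdown effect and estimate by how much.

Any treatment that might alter shear sensitivity also needs several magnitudes, such as 5, 15 and 30 dyn/cm². Boosting Tie-2, for example, can help parallel alignment at low shear and hinder it at moderate shear.

Finally, I will assign groups by their behavior in the exact medium used for sequencing. Support for the medium effect comes from a single laboratory and does not cover complete EGM-2, so that choice would need its own pilot arm.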